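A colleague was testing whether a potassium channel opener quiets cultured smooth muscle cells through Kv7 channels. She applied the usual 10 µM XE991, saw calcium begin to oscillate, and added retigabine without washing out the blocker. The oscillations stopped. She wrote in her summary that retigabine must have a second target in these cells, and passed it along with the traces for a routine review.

Traces like these can arise when an opener boosts channels that the blocker has spared. At 10 µM, XE991 leaves roughly half of the current through Kv7.5-containing channels, and retigabine can raise that remainder above baseline. Kv7.4 is mostly blocked and barely recovers. Her conclusion is therefore premature. She should identify the dominant subunit by quantitative PCR, then record current under voltage clamp in vehicle, blocker, and both drugs. Another target becomes likely if retigabine still works after verified, near-complete block. Reports differ between laboratories, so her own cells must settle it.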